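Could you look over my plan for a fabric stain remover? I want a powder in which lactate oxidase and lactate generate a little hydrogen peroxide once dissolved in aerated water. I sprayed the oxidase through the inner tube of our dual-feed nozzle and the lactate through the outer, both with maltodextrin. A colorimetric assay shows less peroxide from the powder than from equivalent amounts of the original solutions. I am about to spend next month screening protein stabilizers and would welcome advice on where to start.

A quick reading would blame the missing peroxide on damaged oxidase, when working oxidase may have consumed lactate in the dryer. You fed it into the region that remains wet longest, and lactate probably diffuses there readily. A stabilizer would not prevent that loss. Here is what I would do first.

1. Make a new batch with lactate in the inner tube and oxidase in the outer, where early solidification should halt its activity. Use equal flows and keep the outlet no hotter than 50 °C.
2. Repeat your original arrangement under identical conditions. The preference for enzyme outside comes from garlic chemistry, where ignoring it wastes a fifth or more of the yield. Your oxidase also needs oxygen and may be vulnerable at the surface, so it needs its own check.
3. Assay both against a matched mixture of individually dried components, keeping every powder dry until use.
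4. Supplement low samples with fresh oxidase. Screen stabilizers only if that restores the peroxide. If it does not, pursue early lactate loss.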